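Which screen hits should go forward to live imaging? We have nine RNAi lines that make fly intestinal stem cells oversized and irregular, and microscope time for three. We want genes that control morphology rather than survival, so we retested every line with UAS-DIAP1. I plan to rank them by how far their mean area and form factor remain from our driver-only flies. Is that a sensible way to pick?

Cross the driver to DIAP1 alone before ranking. DIAP1 can make these cells bigger without any RNAi, and bigger cells are more irregular whatever their genotype, so your ranking could reward size alone. The evidence is sparse, but that cross checks it.

Score enlargement against age-matched DIAP1-only guts, marking lines that merely equal them as unresolved. Score form factor within a shared, narrow area range, using one median per gut. Book the microscope for lines that remain more irregular than size-matched DIAP1-only cells and about as irregular as with RNAi alone.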